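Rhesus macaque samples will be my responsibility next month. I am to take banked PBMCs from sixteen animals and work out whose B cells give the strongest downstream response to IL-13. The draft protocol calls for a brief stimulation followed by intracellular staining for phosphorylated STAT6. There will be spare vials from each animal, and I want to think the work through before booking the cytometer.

The draft measures the beginning of signaling, while my assignment concerns what comes of it. In human B cells those can differ, with an occasional donor showing strong STAT6 phosphorylation but failing to induce CD23 a day later. That rests on limited donor evidence. A shortened splice form of human IL-13Rα1 produces this kind of split in engineered cells, but whether it explains those donors is unsettled. I can't assume that any of this carries over to macaques, so I'll compare the readouts in these animals.

To begin, I need to confirm that my selection reagents and antibodies work on rhesus cells. Then I'll purify B cells from each thaw by negative selection and divide them into cultures with and without IL-13. For human cells 20 ng/mL works, and I'll have to see whether it induces CD23 in this species at all. If it doesn't, CD23 can't serve as my comparison under these conditions.

At 30 minutes I'll remove some cells for the phospho-STAT6 stain. The others stay in culture for one day, after which I'll stain for viability, CD19 and CD23.

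Each animal's induction will be its CD23-positive percentage among live B cells with IL-13, less the percentage in its parallel untreated culture. It would be convenient to use freshly isolated cells as the reference, but in humans their CD23 is highly variable and drops rapidly when they are left unstimulated. I'll budget cells for the parallel culture.

Next I'll plot induction against phospho-STAT6 for all sixteen, since trying just a few could miss an unusual animal. Any mismatch gets another run from a spare vial, to see whether it holds in viable cells.

So I'll book the cytometer on consecutive days. If the measurements line up, phospho-STAT6 will do for these animals. If CD23 is inducible and the two keep diverging, I'll base the comparison on CD23 induction.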